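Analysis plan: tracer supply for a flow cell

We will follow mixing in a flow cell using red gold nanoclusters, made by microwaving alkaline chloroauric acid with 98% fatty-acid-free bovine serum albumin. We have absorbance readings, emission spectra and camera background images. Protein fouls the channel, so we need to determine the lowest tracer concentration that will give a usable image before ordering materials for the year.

Fatty acids bound to albumin modestly raise its gold clusters' quantum yield, so our defatted preparation would overstate the tracer needed. We will first add six palmitic acid molecules per albumin immediately after synthesis, using 62 µL of 15 mg/mL ethanol stock per 40 mg of protein. We expect roughly a quarter more light, permitting about a fifth less tracer. Because the evidence is narrow, we will check this on our camera against an equally aged, ethanol-only control. If supplementation is impractical, we will order non-defatted albumin, keeping purity at 98% or above.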